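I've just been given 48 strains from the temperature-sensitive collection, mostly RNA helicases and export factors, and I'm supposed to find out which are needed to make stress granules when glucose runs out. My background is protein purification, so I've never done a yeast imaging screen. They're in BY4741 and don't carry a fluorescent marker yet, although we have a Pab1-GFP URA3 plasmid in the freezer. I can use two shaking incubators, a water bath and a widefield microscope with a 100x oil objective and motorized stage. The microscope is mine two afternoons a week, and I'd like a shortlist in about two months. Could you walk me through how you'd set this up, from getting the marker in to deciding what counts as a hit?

I'd use your plasmid and screen fixed cells, saving microscope time for imaging. Keep the temperature shift short, because an hour at 37°C can itself suppress granules and hide real defects.

Spend two weeks transforming all 48 strains plus BY4741 by the lithium acetate/PEG method, shortening the 42°C heat shock to about five minutes. Select on SC minus uracil at 25°C and keep two transformants each.

In week three, practice on wild type. Grow in selective medium at 25°C to OD600 0.5, resuspend in 37°C medium for 10 minutes, then split. Wash twice into prewarmed medium with or without glucose and shake for 10 minutes at 37°C, since granules can start resolving by 30. Fix in 3.7% formaldehyde for 15 minutes and wash in PBS, checking once against live cells that granules survive. The safe shift length is uncertain, so try 10, 20, 30 and 60 minutes, accepting only those that keep induction (percent with foci, starved minus fed) near that at 25°C.

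Over weeks four to six, screen everything twice, about 16 strains per session, always including wild type. Use concanavalin A coated glass-bottom plates, take z-stacks of 200 cells per sample, and score the percentage with foci in CellProfiler.

Call a hit anything below half the same day's shifted wild type in both runs, provided GFP brightness is comparable. Note strains with foci in glucose separately.

Use the last fortnight to retest hits at both temperatures with a viability stain. Convincing hits lose much more induction on shifting than wild type does. Ten minutes may not inactivate every allele, so treat negatives as inconclusive and retry priority ones after an hour at 33°C. Watch for nuclear Pab1 in export mutants, which could reduce granules indirectly. If plasmid expression proves too uneven, tag PAB1 genomically in your shortlist.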